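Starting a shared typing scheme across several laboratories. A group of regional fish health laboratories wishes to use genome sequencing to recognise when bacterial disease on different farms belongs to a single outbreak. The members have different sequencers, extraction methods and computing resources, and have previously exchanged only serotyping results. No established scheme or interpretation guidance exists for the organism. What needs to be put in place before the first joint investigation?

You chiefly need one shared analysis and evidence of how much isolates vary within and between outbreaks.

Start by sequencing perhaps 100 archived isolates, covering known outbreaks, unrelated farms and multiple fish per farm. Build a cgMLST scheme with chewBBACA, hosted centrally with fixed versions, and derive provisional thresholds. Distances within and between outbreaks can overlap, so confirm that close matches fall within the outbreak clade on a whole genome tree before linking farms. If unrelated farms look nearly identical, as happens with clonal fish pathogens, use SNP analysis routinely.

Members can keep their equipment if they meet common standards, such as 40-fold depth, 95% of loci called and no contamination. Circulate about ten blinded cultures, including duplicates, to confirm that differences between laboratories fall well below your threshold, especially with nanopore data.

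Finally, agree in writing on metadata (including stock movements and egg suppliers), confidentiality and who tells the farms, then rehearse on a past outbreak.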